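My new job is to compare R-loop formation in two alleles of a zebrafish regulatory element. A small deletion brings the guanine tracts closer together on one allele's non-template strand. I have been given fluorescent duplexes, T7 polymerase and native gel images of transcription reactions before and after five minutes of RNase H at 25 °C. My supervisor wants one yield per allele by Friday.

R-loops can partly escape mild RNase H treatment when their displaced strand forms a stable quadruplex. Shorter loops favour escape, so scoring only lost signal could shortchange my deletion allele.

I'll therefore add both R-loop bands before digestion and express them as a share of that lane's DNA. First I need them to migrate above a quadruplex-only marker and disappear when ITP replaces GTP, with only the slower disappearing under 7-deaza-GTP. Since not every lab sees protection, I'll also track each allele's digestion over time at 25 °C and 37 °C.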